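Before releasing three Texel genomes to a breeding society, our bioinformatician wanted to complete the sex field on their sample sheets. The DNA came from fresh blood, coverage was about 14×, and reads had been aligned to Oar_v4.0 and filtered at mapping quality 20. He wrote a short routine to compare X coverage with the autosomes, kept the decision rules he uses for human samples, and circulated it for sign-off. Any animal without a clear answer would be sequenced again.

The decision rules need changing before sign-off. A human female call requires a confidence interval above 0.80, whereas a normal ewe aligned this way scores about 0.74. Rams also score low, at about 0.42, but still pass the male rule, so the routine can appear to work. Resequencing an unresolved ewe would merely reproduce her low value.

For each Texel, he should compute reads per base on X and divide that by reads per base on each of the 26 autosomes. Rx is the average ratio, and its standard error (SE) is the ratios' standard deviation over √26.

Cutoffs belong in the gap between observed female and male clusters, but three animals cannot establish those clusters. Because his reference and filter match, he can adopt the sheep starting values. He should report XX if Rx − 1.96 × SE exceeds 0.65, XY if Rx + 1.96 × SE is under 0.50, and undetermined otherwise.

A precise value near 0.74 does not itself suggest contamination or mosaicism. Since these cutoffs remain provisional, he should confirm the calls against the society's register.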